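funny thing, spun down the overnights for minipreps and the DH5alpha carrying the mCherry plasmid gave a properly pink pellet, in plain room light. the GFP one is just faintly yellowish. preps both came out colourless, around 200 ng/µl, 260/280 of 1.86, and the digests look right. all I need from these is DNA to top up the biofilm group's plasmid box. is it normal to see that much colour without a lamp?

Yes, that's completely normal. mCherry absorbs green and yellow light strongly, so a pellet containing plenty of it looks pink or even purple, just as it would with an ordinary pigment. GFP absorbs blue and usually looks only faintly yellow-green in room light, so the difference doesn't mean the GFP plasmid is underperforming. Many promoters used in other bacteria also work in E. coli, and a multicopy plasmid easily makes enough protein to see.

Your preps sound good too. The protein is removed during purification, so the DNA should be colourless, and 200 ng/µl with a 260/280 of 1.86 and the right digests is all you need for a top-up.

Label the tubes with plasmid name, concentration and date, and put them in the box at −20 °C. It's worth adding "pink pellet is normal" to the box list, since it gives the next person a free check that they've grown the right one.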